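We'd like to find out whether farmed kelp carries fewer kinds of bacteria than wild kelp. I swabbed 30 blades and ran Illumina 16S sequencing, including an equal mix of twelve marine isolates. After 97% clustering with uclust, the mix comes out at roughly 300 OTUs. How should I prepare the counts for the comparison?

Most people would first increase the abundance threshold until twelve OTUs remained. That flatters the mix, whose members are all plentiful, but can wipe out the kelp's many scarce residents. Instead, provisionally remove OTUs under 0.005% of the dataset's reads, and go lower if convincing OTUs common on a few blades are lost. A mix that is still several-fold too rich calls for a search for missed chimeras and contaminants, plus different software. Put every library through a denoiser, UPARSE or mothur, all usually much cleaner than uclust.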